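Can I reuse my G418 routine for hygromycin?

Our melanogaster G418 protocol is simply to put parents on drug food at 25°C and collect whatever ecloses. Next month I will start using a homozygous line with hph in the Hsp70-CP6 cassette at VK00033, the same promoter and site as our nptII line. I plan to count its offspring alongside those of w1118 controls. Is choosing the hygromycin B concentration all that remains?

No, you also need to heat shock the developing flies. That exact hph genotype is too weakly resistant for selection at a constant 25°C, and heating fixes it. The promoter's leak is sufficient for nptII but probably supplies too little of the hygromycin resistance enzyme, so your G418 routine could cost you the carriers.

Let the parents lay on drug food for 24 hours at 25°C. Give the vials 30 minutes in a 37°C water bath and put them back, repeating every two days for a week. Keep the top quarter of each vial above water, since heat can kill the parents. Then clear the adults and wait two more weeks.

Find your dose in heated vials, covering at least 35 to 65 µg/mL, and include heated solvent controls for both strains. Backgrounds can differ about twofold in the dose they need. If you later select heterozygotes, test those first. For this line, use heat with the lowest concentration that leaves no w1118 offspring and barely affects carrier yield.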